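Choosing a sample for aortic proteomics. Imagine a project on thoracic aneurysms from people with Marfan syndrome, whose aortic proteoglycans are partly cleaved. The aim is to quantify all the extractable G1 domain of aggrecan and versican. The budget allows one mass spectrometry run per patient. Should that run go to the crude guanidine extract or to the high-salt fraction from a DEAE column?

Most people would pick the high-salt fraction, since it is richer in proteoglycans. In aneurysmal human aorta, however, it yields less G1 peptide signal from both proteins than the crude extract does. The gradient separates versikine, the cleaved G1 fragment of versican, from the glycosaminoglycan-rich material. Aggrecan probably loses G1 likewise, though leftover glycosaminoglycan might also hinder digestion or peptide recovery.

Dialyse the extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and take the analytical sample before any chromatography. Deglycosylate it and digest overnight at 37 °C with one part trypsin to ten parts protein. Group peptide intensities into 50-residue bins and present domains alongside whole-protein values, which can obscure changes confined to G1.

This choice gives up enrichment of large versican, biglycan, decorin and lumican. It also rests on limited data, and different pooling could alter the pattern, which a G1 immunoblot of extract and column fractions can check without spectrometer time. For a question about all extractable G1, spend the run on the crude extract.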